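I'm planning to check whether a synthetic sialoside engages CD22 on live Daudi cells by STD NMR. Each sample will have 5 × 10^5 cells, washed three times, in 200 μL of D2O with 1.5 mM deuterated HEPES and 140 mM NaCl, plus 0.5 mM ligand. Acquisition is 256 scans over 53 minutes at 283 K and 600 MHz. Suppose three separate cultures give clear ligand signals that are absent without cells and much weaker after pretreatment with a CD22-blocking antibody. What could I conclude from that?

The buffer deserves the first look, because it does more than provide a quiet NMR background. Heavy water stresses cells, and this medium has little buffering capacity and no glucose, potassium or calcium. Damaged cells could expose internal proteins that bind the ligand. However, 140 mM NaCl is close to isotonic, the cell density is modest, and 283 K slows both metabolism and acidification. Three washes and about an hour under these conditions should leave most cells intact. To explain the result, binding to damaged cells would also have to supply most of the signal and be suppressed by a CD22 antibody, which is unlikely. A trypan blue count afterwards would document viability.

The antibody can also do more than cover the binding site. It may internalise CD22, obstruct neighbouring molecules or occupy Fc receptors. Internalisation would still make the signal loss CD22-dependent, while the other effects would require a sialoside to bind mainly to some different site that this antibody happens to obstruct. That is a less likely explanation, and an isotype-matched antibody would address the Fc contribution.

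Washing removes competing serum glycoproteins but leaves the cell's own sialoglycans, which partly mask CD22. This would reduce the signal, so it cannot account for a positive result. The blank cell-free spectra also exclude appreciable direct ligand saturation or signals caused by the buffer and tube.

The result would therefore be good evidence that the sialoside binds reversibly to Daudi cells, largely through CD22 and probably at or near its sialic acid binding site. It would not establish affinity, selectivity over other Siglecs or an effect on signalling, and any signal remaining after blockade could reflect incomplete blocking or other binding sites.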